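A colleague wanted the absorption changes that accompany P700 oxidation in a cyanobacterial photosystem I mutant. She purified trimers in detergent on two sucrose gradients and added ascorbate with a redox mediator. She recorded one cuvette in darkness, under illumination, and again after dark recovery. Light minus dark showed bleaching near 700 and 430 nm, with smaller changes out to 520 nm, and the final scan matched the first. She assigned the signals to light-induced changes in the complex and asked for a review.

Direct subtraction is the standard analysis, and its weakness is that any pigment present in unequal amounts enters the answer. When mutant and wild type are purified separately, loose carotenoid can differ enough to create false features at 350–520 nm. That comparison calls for another gentle gradient on both samples to see which features persist.

Here, however, both spectra came from the same cuvette. Any loose carotenoid was present equally in each and cancels, so further purification is unnecessary. The recovery scan also argues against drift or permanent bleaching.

Her analysis should go ahead as planned. She should calculate ΔA(λ) = A(light) − A(dark), using the mean of the two dark scans, and average several cycles. She should not normalize the scans separately, because the concentration is identical and rescaling would distort the real bleaching. The difference between dark scans provides an estimate of noise. Reversible features above that level, including those in the blue, can be reported as light-induced changes accompanying P700 oxidation.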